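An immunologist might reasonably take any B cell that binds a bacterial capsule sugar to have an antibody against it. But probes made from group B Streptococcus capsules also stick to other B cells, probably through sugar-binding Siglec receptors, and exaggerate the response.

Someone studying gene silencing might equally read the protein MPP8 as a sign of its complex, HUSH. MPP8 has other partners, however, and can accumulate where HUSH is declining. Measuring the defining subunit, TASOR, separates the two.

The mechanisms differ, but in each case a supposed signature is shared, and its best-known bearer gets all the credit.

**Exercise**

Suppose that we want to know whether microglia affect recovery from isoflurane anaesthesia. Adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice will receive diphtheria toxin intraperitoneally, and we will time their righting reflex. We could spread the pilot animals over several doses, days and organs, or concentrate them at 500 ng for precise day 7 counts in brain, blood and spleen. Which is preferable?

**Solution**

Two genes are serving as a cell type's signature throughout the body, so any other bearer is also at risk. They correspond to the sugar probe and MPP8, and microglia to the specific B cells and HUSH. The additional bearers are lung interstitial macrophages. The concentrated pilot would overlook them, leaving any change in recovery to be read as microglial. Since this marker kills, we need a control group as well as better identification.

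Take the broader design. The lung cells express both genes and are lost within a day of 50 ng, whereas microglial reduction is established at about ten times that. Let body-wide expression guide the organ list, and sample 0, 50, 150 and 500 ng on days 1, 3 and 7. If no dose is selective for microglia, keep a low-dose group with verified lung depletion in the anaesthesia experiment.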